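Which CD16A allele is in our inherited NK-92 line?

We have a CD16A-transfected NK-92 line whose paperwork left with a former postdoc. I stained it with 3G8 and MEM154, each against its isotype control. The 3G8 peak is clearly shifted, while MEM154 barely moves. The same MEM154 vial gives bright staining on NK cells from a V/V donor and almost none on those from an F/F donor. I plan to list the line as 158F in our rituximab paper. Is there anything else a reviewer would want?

Best answer: Get the sequence first, because a 158V line could give exactly this pattern. NK-92 transfectants can stain roughly ten to a hundred times less for CD16 than primary NK cells, and MEM154 can be weak on them even when they express V and are clearly 3G8-positive. Your donors show that the vial works on receptor-rich cells. They do not show that it could detect V on your line.

1. Express each stain as the geometric mean fluorescence with the antibody divided by that with its isotype control. Use 3G8 to establish surface expression. It binds V somewhat better than F, so it gives only approximate density.
2. Assign the variant from sequence. A verified construct sequence will do, but it is better to amplify and sequence cDNA from the line, covering residues 48 and 158 (the latter is 176 in precursor numbering). Include parental NK-92, which retains endogenous FCGR3A, and a reaction without reverse transcriptase to reveal DNA carryover. If the line might have been co-transfected, use deep sequencing, since the variants may be present in unequal proportions.
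3. If you want MEM154 as supporting evidence, stain sequence-verified V and F transfectants alongside, matched for host, culture conditions and approximate 3G8 signal. Interpret MEM154, or its ratio to 3G8, only if those controls separate reproducibly.
4. Meanwhile, write "CD16A-positive by 3G8; residue 158 undetermined."

Two shortcuts will not settle it. Overnight IL-2 withdrawal can raise 3G8 staining up to about twofold without rescuing MEM154. Rituximab-dependent killing can look similar across variants at saturating antibody, and F's disadvantage at lower doses depends on the target.

The evidence comes from one laboratory, and low density is the probable cause rather than a tested one, so let step 3 tell you what MEM154 can do in your hands. If the sequence says V, your weak staining does not contradict it.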